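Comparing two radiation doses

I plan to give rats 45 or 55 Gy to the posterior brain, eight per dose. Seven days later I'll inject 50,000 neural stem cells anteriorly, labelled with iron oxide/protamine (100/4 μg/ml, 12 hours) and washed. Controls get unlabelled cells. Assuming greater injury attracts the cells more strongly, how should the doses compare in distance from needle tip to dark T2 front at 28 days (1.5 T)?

A dark T2 signal reports local magnetic field disturbance from iron, regardless of what contains it. Free particles could therefore mimic migration if they travelled millimetres towards the irradiated region. However, washing removes most unbound label, and iron oxide/protamine complexes are adhesive and generally larger than the brain's extracellular gaps of a few tens of nanometres. Leftover particles should mostly remain near the injection, and oedema is unlikely to carry them towards the injury, since fluid tends to flow away from it.

Macrophages could also acquire iron from dead graft cells. This probably occurs, but such cells tend to remain around the deposit and needle track, and many would have to travel together to create a distant front at 1.5 T. Without graft migration, the likeliest image is therefore a compact dark spot and track at both doses. Iron staining alongside a donor-cell marker would confirm the identity of an advancing front.

Radiation-induced microbleeds could darken tissue too, particularly at 55 Gy. However, overt haemorrhagic necrosis usually develops over months, whereas imaging occurs five weeks after irradiation. Bleeding would also arise within the posterior field and appear in equally irradiated rats given unlabelled cells.

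On the stated assumption, the dark front should lie farther from the needle tip, towards the posterior injury, after 55 Gy than after 45 Gy. Unlabelled controls should show no comparable front. The gap may be modest, and it would narrow if both groups reached the injured region before day 28.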